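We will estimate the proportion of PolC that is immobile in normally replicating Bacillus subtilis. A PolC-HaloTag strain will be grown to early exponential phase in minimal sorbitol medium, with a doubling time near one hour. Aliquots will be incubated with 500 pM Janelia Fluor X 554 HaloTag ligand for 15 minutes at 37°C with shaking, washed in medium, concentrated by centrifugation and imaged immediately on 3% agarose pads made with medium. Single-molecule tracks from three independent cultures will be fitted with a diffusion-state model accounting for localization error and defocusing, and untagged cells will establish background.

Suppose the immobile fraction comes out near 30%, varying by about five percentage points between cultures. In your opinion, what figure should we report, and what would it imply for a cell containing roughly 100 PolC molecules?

The notable detail is the 500 pM ligand, which will probably label only a minority of PolC molecules. That would distort the estimate if the dye preferred bound or free polymerase. However, the ligand reacts with the HaloTag domain, whose accessibility should depend little on DNA binding, and replisome polymerases exchange with the free pool much faster than the 15-minute incubation. The labelled molecules should therefore be a fair sample, and sparse labelling is what makes reliable tracking possible. The model addresses the more important bias, the loss of fast molecules from focus, while the untagged cells measure spurious spots.

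I would report an immobile fraction of about 30%, with a between-culture standard deviation of about five percentage points (n = 3), and show the three individual values. The standard error is then about three points. Cultures are the right unit of replication, since pooling thousands of tracks would overstate the precision.

For a cell containing roughly 100 PolC molecules, this implies that about 30 are immobile at any instant and about 70 are mobile. The culture-to-culture spread corresponds to roughly 25–35 immobile molecules, before allowing for uncertainty in copy number. This is a population average, and individual cells will vary with their stage of replication. Since a cell at this growth rate typically has about two forks, the figure should be described as immobile PolC, which includes molecules held on DNA or at the replisome as well as the few synthesizing DNA.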